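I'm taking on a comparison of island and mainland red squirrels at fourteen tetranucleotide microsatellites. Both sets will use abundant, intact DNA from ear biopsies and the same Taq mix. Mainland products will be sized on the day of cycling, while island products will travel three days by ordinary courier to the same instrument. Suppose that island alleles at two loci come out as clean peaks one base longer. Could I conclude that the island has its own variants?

The usual fear in wildlife genotyping is error from scarce or degraded template, but these biopsies supply plenty of good DNA.

What bothers me is that one group spends longer in a live reaction mixture. Wherever that happens, a difference in sample age can masquerade as a difference in origin, because early forms keep turning into late ones. I remember that a fragile drug metabolite can be absent from extensively processed plasma yet present in freshly thawed material. It probably becomes another expected metabolite, so nothing looks amiss.

Here the courier supplies the delay, and my island variants could be converted mainland-type alleles. I would then overstate the population's isolation. Clean peaks are no defence, since complete conversion leaves no doublet.

So I couldn't conclude it yet. In susceptible assays, A-tailed product gains a second untemplated base, probably from leftover Taq, and a few days at room temperature can shift the whole peak. Cold packs would only slow it, and pushing tailing harder can aggravate it. I'll have the island reactions brought to about 3 mM EDTA as soon as cycling finishes. I'll also request extracts, reamplify any apparent variants here, and size them immediately. A real variant should keep its extra base in that fresh run, and I'll report only those that do.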